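When you plan a genetic interaction screen and intend to impute the unmeasured pairs, you might expect scattered gaps to be easier to fill than one large block. But when half or more of the map goes unmeasured, crossing a random reference panel against every gene can give better imputation than scattering the same number of measurements randomly. With about 40% or less unmeasured, scattering can still come out ahead and remains the sensible default. With either design, expect predicted and actual scores to correlate above about 0.4 with up to half unmeasured, and expect rougher predictions beyond that.

The reversal holds in computationally masked data for budding yeast early secretory pathway genes, imputed by linear regression on the scores of genes with similar interaction profiles. Whether it extends to other gene sets, organisms or newly run screens isn't established. Results differ between labs, so check it for your system.

One guess at the cause is that finding similar genes requires shared measured partners. Under scattering, these shrink with the square of coverage, whereas a panel gives all genes a common set. Alternatively, the reversal could reflect how the imputation method handles sparse profiles, in which case another method or distance measure could remove the advantage. The following check works under either explanation.

1. Choose a densely measured map resembling your system, and set the fraction of pairs your budget will leave unmeasured.
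2. Pick a random panel and hide every pair in which neither gene belongs to it. A panel of about 30% of the genes leaves half the pairs unmeasured, and one of about 16% leaves 70% unmeasured.
3. In a second copy of the map, hide the same number of pairs at random.
4. Impute both copies with the method you plan to use, and correlate the predictions with the hidden scores. Repeat with fresh random draws, say 30 times.

For very sparse maps, add network and genomic features, such as protein interactions and coexpression, wherever they are available. Compared with using similar-gene scores alone, this can improve performance by roughly a fifth or more when at least 70% of pairs are missing. With 40% or less missing, the gain can be under about a tenth. Keep the hidden pairs out of these features during your check, since interaction databases can contain the answers.

If half or more of your map will go unmeasured, plan on a reference panel and run the check before committing. Keep the panel if it consistently predicts the hidden scores better, scatter your measurements if it does worse, and choose the cheaper design if they tie.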